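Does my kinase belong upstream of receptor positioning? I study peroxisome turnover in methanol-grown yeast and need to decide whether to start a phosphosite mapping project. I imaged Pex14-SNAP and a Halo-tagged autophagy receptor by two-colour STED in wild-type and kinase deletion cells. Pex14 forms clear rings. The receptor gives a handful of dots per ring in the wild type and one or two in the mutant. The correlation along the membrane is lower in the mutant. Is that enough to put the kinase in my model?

A handful of dots per ring, falling to one or two, is the detail that matters. Those images show where the receptor is, but such sparse profiles are unsuitable for correlation. Only some Halo molecules carry dye, and STED samples few molecules and photons per spot.

Observed r ≈ true r × √(q1 × q2), where each q is the fraction of that channel's profile variance that is real. If the receptor's q falls fourfold, r halves with no change in arrangement. Your kinase might therefore affect only how much receptor is present.

Remeasure before you commit:

1. Put Halo on Pex14 and image it by STED with silicon rhodamine. It defines the membrane, and Halo generally labels more densely than SNAP.
2. Tag the receptor with GFP and record it confocally, before or interleaved with STED. Check registration. This reassignment of tags and modes is the most important change.
3. Pilot the deletion strain, since it is the dimmest. The case for GFP rests on observed signal quality rather than a measured bias. Use your receptor-Halo strains to confirm location, and return to dual STED only if both profiles prove adequately labelled and reproducible. Repeat frames expose photon noise, but not incomplete labelling.
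4. Match growth time and organelle size, because single peroxisomes give way to clusters on methanol.
5. Trace each organelle in STED, sample both channels along the contour and calculate Pearson's r. Report the distribution alongside receptor intensity, and compare it with circularly shifted profiles.
6. Compare mean receptor intensity on exposed membrane and at organelle contacts. One coefficient hides redistribution, and unresolved adjacent membranes can inflate it.

A difference that persists at comparable, adequate receptor intensity would support a role in positioning, at confocal resolution. Near-zero values from dim organelles, or those below about 250 nm, would leave the question open.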